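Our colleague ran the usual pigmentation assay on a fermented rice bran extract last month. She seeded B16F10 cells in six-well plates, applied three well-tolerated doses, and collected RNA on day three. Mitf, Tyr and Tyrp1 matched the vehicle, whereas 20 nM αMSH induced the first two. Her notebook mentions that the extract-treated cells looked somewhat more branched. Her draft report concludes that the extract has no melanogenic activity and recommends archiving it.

The work is careful, but it establishes only that the extract does not induce these genes by itself. An ingredient could still heighten the response to αMSH from keratinocytes, a source her plates lacked. The control wells were given their own hormone and cannot exclude that possibility. Their flat Tyrp1 is acceptable, while the branching in the extract wells is an added reason to look again.

Before archiving, she should run an αMSH dilution series and select the top concentration that still leaves expression, tyrosinase activity and melanin at resting levels. Around 0.2 nM is a sensible place to start. Reusing 20 nM could swamp any enhancement.

She should then repeat her three doses with and without this background, adding wells that receive the background alone. Those wells are the calibrator for the combinations. A dose-dependent rise confined to the combinations, backed by an interaction in two-way ANOVA on ΔCt, would indicate a potentiator and justify tyrosinase and melanin measurements. HaCaT co-culture could provide a second check.

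How often such retests succeed is unknown, so her report should leave potentiation open until she has run one.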